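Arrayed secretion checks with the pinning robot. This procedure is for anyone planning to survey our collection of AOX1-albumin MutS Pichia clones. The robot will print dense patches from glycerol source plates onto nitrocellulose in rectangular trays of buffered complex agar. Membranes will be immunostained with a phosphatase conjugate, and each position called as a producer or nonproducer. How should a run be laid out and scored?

1. Print an empty-vector strain on every membrane as the negative control. A methanol-free tray cannot be assumed blank, because an albumin-secreting MutS strain can stain as strongly there as on 1% methanol.
2. Before using any 0% tray as a control, print three copies: inducing, 0% alongside it, and 0% sealed and incubated elsewhere. The separation tests for vapor.
3. Wash off the cells, stain the copies together, and image early and late. Differences that disappear with time reveal saturation.
4. Check the empty-vector positions. Host phosphatases give faint color with long development, but dark positions mean background must be resolved first.
5. Accept omission of methanol as a control only for clones no darker than empty vector on the isolated tray. Signal there needs no added methanol. If only the neighboring 0% tray and the inducing tray show signal, suspect vapor.
6. Call producers against the empty-vector positions on their own membrane. Since a dark clone can lack detectable product in its supernatant, send each hit for a Western blot.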